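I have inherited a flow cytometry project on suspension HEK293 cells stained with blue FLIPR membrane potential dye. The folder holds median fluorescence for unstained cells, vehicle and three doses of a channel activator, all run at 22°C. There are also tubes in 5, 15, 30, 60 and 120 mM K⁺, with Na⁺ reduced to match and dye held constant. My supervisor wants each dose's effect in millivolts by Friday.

The potassium tubes must supply my voltage scale. I could assign them Goldman-Hodgkin-Katz voltages from published permeabilities, but overstated Na⁺ or Cl⁻ terms would shrink that scale, and every drug effect with it.

Instead I'll subtract the unstained background, call the 5 mM signal F0, and regress ln(F/F0) on ln(K/5). Only tubes above 10 mM go in, with a free intercept, since cells stray from Nernst behaviour near resting K⁺. If the plot is straight, its slope is −z, where z is the dye's apparent charge. Then ΔV = (25.4 mV/|z|) × ln(F/F0).

That can land within about 10% of voltage clamp, provided K⁺ dominates the potential. Being HEK cells doesn't guarantee this, so I need to compare z with −0.7 before sending anything. A magnitude of 1 or more would suggest I'm underestimating changes. One well below 0.6 could mean the cells depolarise less than predicted, inflating my answers twofold or more. Then the millivolts must wait for a perforated-patch check. The benchmark rests on limited single-cell work, so the cytometer itself might shift it too.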